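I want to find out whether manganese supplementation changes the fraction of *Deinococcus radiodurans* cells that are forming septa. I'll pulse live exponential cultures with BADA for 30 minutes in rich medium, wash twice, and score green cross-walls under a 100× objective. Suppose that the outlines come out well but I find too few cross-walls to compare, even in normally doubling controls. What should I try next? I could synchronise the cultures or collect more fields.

Both options assume that a structure will show up in your label whenever it exists. With a probe that must be built into its target, a low count can mean either that the target is rare or that it takes up no probe. Sampling harder helps only with the first.

Controls that double normally must be making septa. Your score would therefore be too low, and because it could sit near zero in both conditions, you might conclude that manganese does nothing when it has a real effect.

In fact, you should expect this disappointment. A 30-minute BADA pulse in live *D. radiodurans* marks the outside wall but leaves growing septa practically blank. Poor access for a bulky dye is one untested explanation, so I wouldn't count on more dye or a smaller probe to cure it.

Go straight to a membrane counterstain. Incubate at 30 °C with about 30 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more, then wash and image immediately. View the channels separately, because the red is weaker and easily lost in an overlay. The green is still useful if you later want to locate growth, since labelled and unlabelled stretches of wall can be measured before and after a one-generation chase. For your septation frequency, score every cell in the Nile Red channel, which shows all the septa.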